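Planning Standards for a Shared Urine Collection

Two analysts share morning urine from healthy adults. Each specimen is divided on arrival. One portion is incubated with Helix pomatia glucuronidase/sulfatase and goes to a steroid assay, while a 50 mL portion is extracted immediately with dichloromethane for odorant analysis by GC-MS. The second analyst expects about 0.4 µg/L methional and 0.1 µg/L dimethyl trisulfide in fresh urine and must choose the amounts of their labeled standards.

Standards for these compounds need substantial scaling when the measured urine has been digested with snail enzyme, which can raise both by tenfold or more despite their lack of obvious conjugation sites. Here the enzyme enters only the steroid portion. The odorants are extracted from fresh urine, so the ordinary calculation applies.

Multiply each expected concentration by the aliquot volume, remembering that 1 µg/L equals 1 ng/mL. Methional requires 0.4 × 50, or 20 ng of label, and dimethyl trisulfide requires 0.1 × 50, or 5 ng. Add the standards, stir with dichloromethane for 30 minutes and isolate the volatiles by solvent-assisted flavor evaporation.

Calibrate at analyte-to-standard ratios between 1:5 and 5:1. This covers 0.08 to 2 µg/L for methional and 0.02 to 0.5 µg/L for the trisulfide. As in any such assay, confirm on the first few specimens that the ratios lie near unity, and repeat an unusually weak or strong specimen with an adjusted spike. Report the results as concentrations in untreated urine.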